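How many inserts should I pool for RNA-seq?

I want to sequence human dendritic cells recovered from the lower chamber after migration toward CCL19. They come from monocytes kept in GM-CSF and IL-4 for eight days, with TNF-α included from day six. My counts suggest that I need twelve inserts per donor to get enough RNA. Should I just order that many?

Recalculate after changing your maturation step. IL-4 blunts CCR7 induction by TNF-α, so extra inserts would merely collect more cells from an incompletely matured culture.

On day six, harvest everything and give it two or three large washes in cytokine-free RPMI, because even a residual 1 ng/mL matters. Replate for 48 hours in RPMI containing 10% serum, GM-CSF (1000 U/mL) and TNF-α (20 ng/mL), leaving IL-4 out.

The supporting evidence is slim and gains vary by donor, so try both preparations side by side. Compare migration above each one's background before ordering.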